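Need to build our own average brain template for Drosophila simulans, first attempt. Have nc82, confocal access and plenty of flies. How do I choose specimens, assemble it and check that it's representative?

I'd build separate male and female templates from about 20 excellent brains each, using groupwise registration in ANTs, plus a pooled one if you'll compare sexes.

- Dissect 50 to 60 per sex from one strain, reared uncrowded at 25°C and aged about five days.
- Fix in 4% paraformaldehyde for 25 minutes, then give nc82 (1:30) and secondary two to three days each at 4°C. Mount with spacers, using the medium your experiments will use.
- Image whole brains at about 0.5 × 0.5 × 1 µm.
- Reject torn, flattened or unevenly stained brains, but keep the natural size range. Reserve ten per sex for testing.
- Orient the stacks consistently and run antsMultivariateTemplateConstruction2.sh with affine then SyN registration, cross-correlation and four to six iterations. Trial it on downsampled stacks first, checking voxel sizes. Adding mirrored copies gives a symmetric template, but erases real asymmetries.

To check it, register the reserved brains. Landmarks should agree within a few microns, deformations should show no consistent bias, and template neuropil volumes should sit near the sample mean. Templates built from separate halves of your sample should also match.

CMTK is a good alternative if computing power is limited. Either way, a bridging registration to JRC2018 lets you borrow melanogaster neuropil labels.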